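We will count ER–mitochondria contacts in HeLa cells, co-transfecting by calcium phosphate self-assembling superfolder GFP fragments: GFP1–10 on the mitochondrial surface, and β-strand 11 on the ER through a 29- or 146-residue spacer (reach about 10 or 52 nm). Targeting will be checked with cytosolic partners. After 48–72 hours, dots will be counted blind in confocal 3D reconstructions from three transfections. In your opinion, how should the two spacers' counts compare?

Split GFP fluoresces only when strand 11 reaches and completes the GFP1–10 barrel, so each spacer reports places where the membranes come within its reach. The short version detects gaps up to about 10 nm. The long, flexible version can detect those as well as the much larger area of looser apposition out to about 50 nm.

Because assembly is practically irreversible, could the probe create contacts by tethering the organelles? It can stabilize encounters and raise absolute counts, but the membranes must first come within reach, and both versions use the same fragments over the same expression period. To reverse the ranking, the short probe would have to create many more sites than the long one, despite having fewer opportunities to bind, or the long probe would have to zip its sites into a few large patches. Neither is likely at moderate expression.

The 146-residue spacer should therefore give clearly more dots per cell than the 29-residue spacer, plausibly by a few-fold as a rough estimate.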